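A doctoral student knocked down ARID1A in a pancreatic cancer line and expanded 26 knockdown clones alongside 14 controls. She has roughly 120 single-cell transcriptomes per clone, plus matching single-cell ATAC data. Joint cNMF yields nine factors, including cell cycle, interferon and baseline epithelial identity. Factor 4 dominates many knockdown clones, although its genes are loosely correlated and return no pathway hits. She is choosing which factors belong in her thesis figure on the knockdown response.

Cells can score highly on the same NMF factor while expressing quite different subsets of its genes.

**1. What does that imply for the figure?**

Factor 4 could measure how much cells vary. Omitting it could erase a major knockdown response, while presenting it as a state would suggest that its cells are alike.

**2. Which calculations distinguish these readings?**

She should compute median pairwise cell correlation over its top 20 genes, using the top 5% of cells with nonzero usage. She should also correlate each clone's median usage with its dispersion, the median distance to its centroid in 30 principal components. She then permutes genes independently, refits nine factors on each of 30 shuffles, and repeats both calculations, keeping the observed dispersions. Variability predicts lower similarity and a stronger dispersion correlation than the null factors show.

**3. When may she call it a variability axis?**

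The associations must also survive depth matching, hold within knockdown clones and gain support from ATAC peak entropy. Evidence for such axes remains narrow, so she should seek these properties in another line, even if different genes carry them.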